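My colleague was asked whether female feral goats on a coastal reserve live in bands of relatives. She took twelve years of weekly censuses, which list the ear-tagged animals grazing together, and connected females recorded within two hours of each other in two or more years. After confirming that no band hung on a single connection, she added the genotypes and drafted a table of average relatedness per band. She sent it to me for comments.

The table is premature, because the bands have no history attached. Under her rule, a connection once earned is kept forever. Two unrelated families that slowly came together would appear as one weakly related band, and their many cross-connections would survive her check.

I recommend returning to the censuses one year at a time, with genotypes hidden. Each pair gets a half-weight index, which is double the days spent together over the total of both goats' days recorded. Eigenvector-based modularity above approximately 0.3 then suggests a divided band. For its parts, she should list days together and days apart in successive years.

A lasting progression from separate lives to almost unbroken company calls for two rows in her table, plus the date of merger. Irregular contact calls for one row with its modules identified. Years with few resightings cannot establish that a band was cohesive.

These guidelines derive from scant evidence in sperm whales and offer no firm dividing line. She should therefore present relatedness with the parts combined and separated, and say whether her conclusion changes.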